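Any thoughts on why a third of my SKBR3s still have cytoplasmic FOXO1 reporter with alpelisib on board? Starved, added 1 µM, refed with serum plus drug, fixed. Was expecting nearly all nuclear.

Most likely those cells still have active Akt. Alpelisib at 1 µM can be incomplete against a serum refeed, and it spares p110β. I'd consider these causes in order:

1. Serum is breaking through the block. Preincubate for an hour and compare 1, 3 and 10 µM alpelisib. Also try 1 µM with 250 nM AZD8186, since serum lipids can signal through p110β.
2. Signaling has rebounded. HER2-amplified cells restore PI3K signaling through HER3 and p110β, so this becomes my first choice if you fixed after six hours or more. Fix earlier or add 1 µM lapatinib.
3. Another kinase, such as SGK, is exporting the reporter. Suspect this if Akt inhibition also fails, and check whether pNDRG1 persists before trying an SGK inhibitor. If you fixed within an hour of refeeding, try two hours first. Acute growth factor stimulation can cause transient Akt-independent export, though this may not apply to serum in SKBR3s.

One plate should separate these. Fix the conditions above just before refeeding, at 30 minutes, at two hours and at your original endpoint, including DMSO and 2 µM MK-2206 controls. If MK-2206 makes nearly everything nuclear where alpelisib doesn't, you have residual Akt activity, and the rescuing treatment points to its source.

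First, though, look at the cytoplasmic cells in your existing images. Very bright expressers can respond poorly, and rounded SKBR3s are easily mis-segmented. If a third also score cytoplasmic when starved with MK-2206, gate on moderate expression, exclude mitotic cells and recheck the masks.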